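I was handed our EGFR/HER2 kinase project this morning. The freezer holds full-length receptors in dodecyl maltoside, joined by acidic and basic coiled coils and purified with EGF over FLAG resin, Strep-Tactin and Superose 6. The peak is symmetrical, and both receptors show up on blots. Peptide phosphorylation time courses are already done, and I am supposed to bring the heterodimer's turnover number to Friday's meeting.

First I need to know what is in those tubes. EGF strongly favors EGFR homodimers, which could make up about half the dimers even after this purification, without spoiling the peak or blots. Evidence on that proportion is thin, so I'll measure the EGFR:HER2 molar ratio R by quantitative mass spectrometry. With only these two dimers, the heterodimer fraction is f = 2/(R + 1). I'll assay homodimers identically and, assuming independence, calculate [k_obs − (1 − f) × k_homodimer]/f using per-dimer rates. Replacing EGFR's dimerization arm disrupts homodimers but spares HER2 binding and phosphorylation, so I'll compare that variant after checking its composition.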